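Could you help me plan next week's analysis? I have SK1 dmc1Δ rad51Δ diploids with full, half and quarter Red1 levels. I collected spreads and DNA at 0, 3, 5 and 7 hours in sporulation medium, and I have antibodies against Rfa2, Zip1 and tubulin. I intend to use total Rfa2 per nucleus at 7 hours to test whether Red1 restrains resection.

Let your DNA samples decide this. Falling Red1 brings more large RPA clumps in DAPI-poor regions, and these occur without resection. Totals would tend to favor your hypothesis regardless of the truth.

First, run a hotspot Southern. Long tracts eliminate restriction sites, producing bands above the parental fragment. Divide their signal by the lane total and subtract the 0-hour value. Quantify breaks separately, expecting roughly a quarter fewer at the lowest dosage.

Second, stain rad50S strains at all three dosages alongside yours, giving you breaks without resection. Use them to set area and DAPI cutoffs for clumps, then score blind.

Third, choose a time before spindles separate, because quarter-Red1 cells fail to arrest. Count clump-bearing nuclei among at least 100 Zip1-positive nuclei per strain, discarding none.

Finally, measure foci and tracks outside clumps within an unfilled chromatin mask, subtracting retained area times background per pixel. Report the clumps' background-subtracted share too. Masking remains unvalidated, so use it only if rad50S nears baseline and the trend survives shifted cutoffs.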